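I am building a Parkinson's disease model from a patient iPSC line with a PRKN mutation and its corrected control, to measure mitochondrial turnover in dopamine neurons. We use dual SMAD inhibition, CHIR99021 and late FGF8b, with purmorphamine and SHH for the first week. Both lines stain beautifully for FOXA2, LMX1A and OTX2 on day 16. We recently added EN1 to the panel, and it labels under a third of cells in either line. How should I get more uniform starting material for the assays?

Because both genotypes are affected, look at their shared recipe, starting with the end of that first week. Widespread FOXA2 does not show that the cells are done with Hedgehog stimulation. Stopping purmorphamine then can limit EN1 even though your original panel looks ideal. Tuning only WNT and FGF8 would leave this possibility unexplored, and you could end up measuring mitochondria in neurons of mixed regional identity.

First, set up both lines with 2 µM purmorphamine and 100 ng/mL SHH beginning on day 1. For each line, remove purmorphamine from half the wells at your usual time, and replenish it in the rest at every feed through day 16. Leave SHH timing, CHIR, FGF8b and seeding density the same across arms.

Second, fix everything on day 16 and co-stain for EN1 and LMX1A. Express double-positive cells as a share of all nuclei. Base the decision on this count, because the other three percentages may not move even when EN1 improves greatly. A stronger qPCR signal is also insufficient, as it could come from the same few cells.

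Third, verify that FOXA2 is maintained, that the EN1-positive cells carry OTX2, and that GBX2 and KROX20 remain low. These checks distinguish midbrain from anterior hindbrain.

Fourth, repeat until you have at least three independent differentiations per line, and pick the duration that dependably performs best. Use one schedule for both genotypes in the disease experiments, so that treatment is not confounded with the mutation.

Fifth, if you need further enrichment, try 7 µM CHIR from day 11 as a separate experiment. If extension made no difference, retitrate the starting CHIR around 0.8 µM, seeking slightly reduced OTX2 transcripts without GBX2.

Finally, mature both lines and confirm EN1 and FOXA2 in the TH-positive neurons before comparing their mitochondria.

Support for longer exposure is still slim, and the benefit may depend on the accompanying SHH, FGF8b and CHIR treatment. Let your own paired wells decide before you change the standard recipe.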